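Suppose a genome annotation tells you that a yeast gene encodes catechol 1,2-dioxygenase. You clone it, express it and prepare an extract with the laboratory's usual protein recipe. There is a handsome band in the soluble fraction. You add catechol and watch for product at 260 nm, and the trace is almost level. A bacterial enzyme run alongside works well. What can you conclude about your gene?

You can conclude very little until you read that recipe. Does it include cOmplete EDTA-free? People assume that "EDTA-free" means safe for metal enzymes, yet this cocktail can take away over nine tenths of the activity. We know that for one yeast enzyme, and we don't know which ingredient is responsible. Your bacterial control may just be less sensitive.

So before you reach for iron or rewrite the annotation, harvest new cells and divide them. Lyse both portions cold, near pH 7.5 and without EDTA, giving only one the cocktail. Measure them promptly at room temperature with about 0.5 mM catechol, and subtract the empty-vector rate. Please don't save them for tomorrow. Refrigerated extract can lose roughly half its activity in a day, and freezing can finish it altogether.

Now put cocktail into a little of the clean extract, matching the earlier dose and time. Did activity appear without it and drop with it? Then your gene works, and your earlier negatives need repeating. If the clean, fresh extract stays silent, turn to iron loading, the tag and other substrates.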